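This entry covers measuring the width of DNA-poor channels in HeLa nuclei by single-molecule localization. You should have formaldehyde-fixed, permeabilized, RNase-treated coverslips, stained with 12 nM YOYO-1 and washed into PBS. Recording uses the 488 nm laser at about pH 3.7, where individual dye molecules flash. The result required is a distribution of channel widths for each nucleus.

Most people would simply replace the PBS with acidified water. Despite fixation and low salt, expect that to remove around 40% of nuclear volume in ten minutes and raise the background.

1. Mix fresh PBS with glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and glucose (10%), because an aged mixture is already acidic.
2. Seal the cells in it immediately, since gradual acid production on the specimen distorts far less.
3. Leave them three to five hours, checking a spare preparation's pH, so that you record near 3.7 with cleaner flashes.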